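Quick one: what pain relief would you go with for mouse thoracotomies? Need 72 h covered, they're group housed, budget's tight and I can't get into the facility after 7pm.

I'd use extended-release buprenorphine, an NSAID and a local block, which needs no night visits. Give Ethiqa XR at 3.25 mg/kg subcutaneously before surgery for up to 72 hours of cover. Compounded extended-release buprenorphine at 1 mg/kg is often cheaper, but may need repeating at 48 hours.

Add carprofen at 5 mg/kg subcutaneously at induction, then first thing and just before 7pm through 72 hours. Infiltrate the incision and neighboring intercostal spaces with bupivacaine at about 2 mg/kg total, which is 0.1 mL of 0.05% for a 25 g mouse.

If extended-release is too expensive, even sharing a vial through your facility, give standard buprenorphine at 0.1 mg/kg before surgery and every 4 to 6 hours by day, with about 0.009 mg/mL in the drinking water for the nights. Start that water a day early. It's second best because intake is uneven after surgery and you can't tell who drank.

Operate in the morning so you can watch the worst hours, keep cagemates together, and provide warmth, fluids and wet mash. Check weight, grimace and breathing, with a last look around 6:30. Have your vet approve the regimen and a rescue dose in advance, and call promptly about labored breathing, which can mean pneumothorax.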